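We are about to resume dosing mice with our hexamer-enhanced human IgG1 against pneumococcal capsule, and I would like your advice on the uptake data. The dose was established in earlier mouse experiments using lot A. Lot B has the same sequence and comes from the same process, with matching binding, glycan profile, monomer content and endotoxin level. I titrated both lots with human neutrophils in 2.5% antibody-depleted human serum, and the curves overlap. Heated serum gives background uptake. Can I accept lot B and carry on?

Yes, provided the replicates meet your usual acceptance limits.

Human serum can mislead when you use it to predict how far an Fc mutant will outperform its wild-type parent in mice. The parent may be much more active with mouse complement, which narrows the gap. For that decision, you would add 2.5% serum from the recipient strain, with its own heat-inactivated control.

You are comparing two lots of the same molecule, and your dose already comes from mice. There is no Fc difference for the two species' complement to treat differently. Your assay only has to show that the new preparation retains its activity, and human serum serves that purpose.

Compare the lots within the same run and neutrophil donor. Choose an uptake level on the rising part of the curves, since a shared plateau can hide a loss of potency. Divide the lot A concentration giving that level by the lot B concentration giving it. If the ratio is close to one, within your assay's established variation, accept lot B and continue at the existing dose.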